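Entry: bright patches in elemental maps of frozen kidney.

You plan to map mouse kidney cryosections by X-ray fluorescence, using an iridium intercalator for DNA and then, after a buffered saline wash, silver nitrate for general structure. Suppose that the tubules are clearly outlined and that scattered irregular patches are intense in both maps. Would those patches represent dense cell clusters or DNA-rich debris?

They could be stain deposits. Iridium, TBS and then silver gives flakes containing both metals in paraffin sections of fixed cell pellets, even while silver outlines the cells. Whether frozen kidney behaves likewise needs checking.

Overlay the maps, then compare adjacent sections given iridium alone, silver alone after the saline wash, both with saline between, and both with thorough water washes between. Patches confined to double stains implicate the combination. Trust water only if it eliminates flakes seen with saline.

Meanwhile, don't score the patches as tissue. Omit silver from new iridium-stained sections and take outlines from cytoplasmic and membrane markers.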